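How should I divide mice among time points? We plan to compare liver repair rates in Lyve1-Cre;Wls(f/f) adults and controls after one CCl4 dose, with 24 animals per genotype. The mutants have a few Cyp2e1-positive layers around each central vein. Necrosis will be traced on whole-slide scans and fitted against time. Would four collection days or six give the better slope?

**Best answer.** Either allocation assumes a starting lesion for which your only evidence is a stain. Signs that an early requirement is met tend to overcount completed events. In assays of the DNA-holding ring cohesin, for example, a half-loaded intermediate survives the usual washes and gets scored as finished.

Your early requirement is Cyp2e1, and the completed event is cell death. Expect these mutants to have normal day 2 ALT/AST and no visible necrosis, possibly because the residual cells activate too little CCl4. You would have no slope to fit. The evidence comes from few animals, and other zonation mutants show reduced or unchanged injury, so pilot each genotype, including an earlier bleed.

For repair, switch to Cdh5-CreERT2. Give CCl4 on day 0 and then three daily tamoxifen doses, also to Cre-only controls. Budget for both genotypes without CCl4. Bleed on day 2 to establish comparable ALT/AST, confirm the lesions histologically on day 3, and spend the remaining animals on days 5, 7 and 15, adding zonation stains to follow recovery.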